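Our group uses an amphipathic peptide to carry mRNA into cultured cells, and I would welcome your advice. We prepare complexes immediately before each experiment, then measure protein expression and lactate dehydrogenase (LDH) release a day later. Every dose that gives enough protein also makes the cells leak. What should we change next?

Test storage time, because total peptide alone may not determine toxicity. Complexes kept assembled in the cold can become gentler than fresh ones and still express well. The evidence covers only WRAP5 with a short reporter in HeLa cells, so confirm it in your system.

1. Use nanomoles of peptide equal to 3 × micrograms of mRNA × charge ratio ÷ positive charges per peptide. For WRAP5, choose ratio 5.
2. Add mRNA to peptide, each in an equal volume of 5% glucose. Wait 30 minutes and sonicate for five.
3. Hold the mixture at 4 °C for about a month, reserving ingredients for a fresh control.
4. Check by light scattering for 50–90 nm particles with polydispersity around 0.4 or lower, and sonicate again if necessary.
5. Transfect aged and fresh batches on one plate for four serum-free hours, then add serum to 10%.
6. At 24 hours, compare expression on one blot and calculate percent LDH release as 100 × (treated − untreated) ÷ (fully lysed − untreated).

Choose the aged batch if leakage drops, ideally well under 20%, with adequate expression. If both disappear, you have probably lost material.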